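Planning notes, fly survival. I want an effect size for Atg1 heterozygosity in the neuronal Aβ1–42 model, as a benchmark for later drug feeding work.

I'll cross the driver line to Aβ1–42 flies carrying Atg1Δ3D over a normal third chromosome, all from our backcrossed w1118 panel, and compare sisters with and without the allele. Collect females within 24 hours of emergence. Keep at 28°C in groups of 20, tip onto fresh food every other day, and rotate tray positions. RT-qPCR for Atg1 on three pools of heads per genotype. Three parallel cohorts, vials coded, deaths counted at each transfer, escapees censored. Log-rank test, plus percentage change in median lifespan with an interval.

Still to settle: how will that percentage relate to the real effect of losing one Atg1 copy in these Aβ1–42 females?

Consider what one of these females goes through. She develops alongside her sisters, sharing their parents, food, driver and Aβ transgene. She could inherit a longevity variant along with Atg1Δ3D, which would look like protection. After backcrossing, though, and with unlinked variants segregating equally among sisters, it would have to lie near Atg1 and shift lifespan appreciably as a single copy. That is possible but unlikely to account for much.

During her first day she may mate, which can shorten her life, but her sisters have the same opportunity. At 28°C she ages faster and expresses Aβ strongly. Every other day she is knocked down for a few seconds and recovers on fresh food, without the prolonged fast that would induce autophagy and exaggerate her dependence on Atg1. As her climbing fails she spends longer on the food, but frequent changes keep it from becoming a sticky trap. She remains heterozygous throughout, and her death is recorded within two days, which limits the resolution of the median without favouring either genotype.

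She will, however, look like her control sister unless your Δ3D chromosome carries a scorable marker. If it doesn't, genotype a small wing clip from every female before grouping, so that both groups get the same handling. The pooled head qPCR will then show how far the transcript falls, which need not be exactly half.

Your percentage should therefore be a fair estimate of the real effect of losing one Atg1 copy, within its interval, with no reason to expect systematic inflation or dilution. Calculate it as 100 × (heterozygote median − control median) / control median. It applies to Aβ females on this food at 28°C, so keep those conditions for the drug work. You would need flies without Aβ only to claim that the effect is specific to Aβ toxicity.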